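Dear student,

Leaving a stimulus out doesn't make it absent, because the material may have a source of its own.

Immunologists meet this when they give a self protein to cells that show its fragments to T cells. Cells given nothing can stimulate strongly too, probably by showing their native copy, and a real response gets overlooked.

Biochemists meet it when an enzyme comes out of E. coli already activated by phosphorylation, probably the work of the bacterium. Their chosen kinase then appears to contribute little, because the supposed starting state is well along the way.

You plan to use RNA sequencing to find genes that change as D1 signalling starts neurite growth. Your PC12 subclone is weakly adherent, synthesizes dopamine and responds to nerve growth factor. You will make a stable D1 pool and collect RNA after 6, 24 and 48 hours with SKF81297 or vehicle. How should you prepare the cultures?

Your cells' dopamine resembles that native protein, and your pool, like the enzyme, could be activated before you begin. D1-expressing PC12 cells put out neurites in plain medium, selection notwithstanding, apparently by stimulating themselves. I would suspect that many genes you want will already have changed in the controls, and so drop off your list.

Keep the receptor blocked with 10 µM haloperidol from transduction through plating. Wash it away thoroughly the following day, and switch to 10 µM reserpine to drain the dopamine stores. This regimen rests on outgrowth in one line, so confirm in a pilot that vehicle cells stay quiet while 10 µM SKF81297 restores neurites. Reserpine may alter transcripts itself, so keep it in both groups and compare them at each harvest.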